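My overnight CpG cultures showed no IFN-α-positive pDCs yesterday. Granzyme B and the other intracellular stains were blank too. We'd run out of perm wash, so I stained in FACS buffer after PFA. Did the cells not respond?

They may well have responded, but this stain couldn't show it. PFA alone doesn't let antibodies into cells reliably, so they need detergent. The blank granzyme B is the giveaway, since pDCs normally contain it, as do any NK cells in the culture.

If you still have the fixed cells in the fridge, try restaining them today:

- Make perm buffer from PBS with 0.1% saponin and 0.5% BSA, or borrow some perm wash.
- Permeabilise for 15 minutes, then add the intracellular antibodies in that buffer for 30 minutes.
- Wash twice in the same buffer, because saponin's effect is reversible, and use FACS buffer only for acquisition.

Without saponin, 0.1% Triton X-100 for ten minutes is a fallback, though it can affect scatter and some surface stains. If the cells are gone, an IFN-α ELISA on any saved supernatant can show whether they responded.

Should granzyme B come back while IFN-α stays blank, look at the culture conditions. Brefeldin A is needed to trap the cytokine, but blocks the CpG response if added at the start, and production may be waning by morning. Next time, try CpG-A such as ODN 2216 at 1 to 3 µM, adding brefeldin A at about five hours and harvesting four hours later. CpG-B induces much less IFN-α.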